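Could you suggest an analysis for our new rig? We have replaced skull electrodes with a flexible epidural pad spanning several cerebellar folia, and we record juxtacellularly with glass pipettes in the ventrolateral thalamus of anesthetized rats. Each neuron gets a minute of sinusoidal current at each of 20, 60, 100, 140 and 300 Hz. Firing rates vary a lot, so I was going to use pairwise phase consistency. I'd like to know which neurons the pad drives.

Your pad spans several folia, so it covers Purkinje cells facing opposite ways. They probably respond on alternate half-cycles, giving thalamic neurons two firing phases 180° apart, especially around 100 Hz. Ordinary pairwise phase consistency (PPC) can then sit near zero despite tight locking.

1. Histogram the phases θ for each neuron at all five frequencies.
2. Calculate R1 = |mean(exp(iθ))| and R2 = |mean(exp(2iθ))|, which merges opposite peaks. For N spikes, either converts to PPC as (NR² − 1)/(N − 1).
3. Treat the neuron as driven when the larger R clears a conservative 4.2/√N. Check chance with unrelated false periods, allow for five tests, and try other cutoffs.
4. Report both curves, calling a driven response bimodal only if R2 exceeds R1.
5. Rule out false peaks by subtracting a moving cycle-averaged artifact template and checking that spikes keep their shape and remain detectable at both current extremes. Each peak's unwrapped phase slope, in radians per hertz, divided by 2π should give roughly 5 ms.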